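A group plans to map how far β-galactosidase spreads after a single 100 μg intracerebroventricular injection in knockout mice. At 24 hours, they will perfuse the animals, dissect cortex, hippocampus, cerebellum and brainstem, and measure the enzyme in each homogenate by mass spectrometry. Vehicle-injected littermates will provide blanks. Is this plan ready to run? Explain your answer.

**Model answer**

The plan judges delivery from one early sample. Such designs underestimate success when the quantity measured develops more slowly than the schedule allows. This happens with activity staining of neurons after the same injection: color is mainly perivascular at 24 hours and appears in hippocampal neurons at 48, so next-day sections give a false negative.

For that delay to matter, the result must depend on enzyme accumulating inside neurons. This group is measuring total enzyme in each region, wherever it lies within the tissue, and mass spectrometry detects it throughout the brain within a day. The plan is ready. They should collect at 24 hours, compare each region with its blank and report the results as regional distribution.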